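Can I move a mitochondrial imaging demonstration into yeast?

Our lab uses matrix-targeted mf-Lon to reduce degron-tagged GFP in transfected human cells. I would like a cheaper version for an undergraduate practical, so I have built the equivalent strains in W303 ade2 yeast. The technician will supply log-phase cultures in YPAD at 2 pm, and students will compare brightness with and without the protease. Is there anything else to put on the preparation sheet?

Change the culture instructions, or the class will probably see two equally bright slides. Human cells can lose part of the reporter without adenine withdrawal, but ade2 yeast must run short of adenine and slow down first. Log-phase growth in YPAD prevents that, even with the protease under the ADH1 promoter.

Ask for 0.67% yeast nitrogen base without amino acids, 2% glucose, 19 mg/L adenine, 380 mg/L leucine, 76 mg/L each of uracil and the other standard amino acids, and 7.6 mg/L para-aminobenzoic acid. At 9 pm the evening before, put fresh colonies into 5 mL portions in 50 mL tubes. Leave them at 30°C and 180 rpm until class, 17 hours later.

Write on the sheet that nobody should refresh the cultures or add adenine when they turn red. That colour signals the state you need, in which most cells should lose most of their tagged GFP.

Provide a degron-free strain as well, and warn students that the vacuolar pigment glows in the mCherry channel. The mechanism is unexplained, so rehearse once with your own strains.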